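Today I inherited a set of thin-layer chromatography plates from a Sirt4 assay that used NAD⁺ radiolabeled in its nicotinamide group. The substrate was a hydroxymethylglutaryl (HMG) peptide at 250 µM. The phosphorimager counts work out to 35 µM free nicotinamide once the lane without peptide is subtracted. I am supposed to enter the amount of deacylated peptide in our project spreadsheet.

These counts tell me only that NAD⁺ was cleaved. Unlike acetyl peptide, HMG peptide drives Sirt4 to hydrolyze extra NAD⁺ without deacylation, and a lane lacking peptide misses that. Entering 35 µM would probably be about 2.5 times too high. I will pencil in 0.4 × 35 = 14 µM. Because that factor is only loosely established, I will measure deacylated peptide by LC-MS in a matched unlabeled reaction, divide it by net nicotinamide over the same interval, and use that ratio instead.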